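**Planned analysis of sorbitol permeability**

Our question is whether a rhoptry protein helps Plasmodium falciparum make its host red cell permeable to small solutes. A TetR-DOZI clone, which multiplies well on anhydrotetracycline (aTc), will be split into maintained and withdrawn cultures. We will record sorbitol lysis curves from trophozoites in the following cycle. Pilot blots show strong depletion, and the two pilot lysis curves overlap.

Both arms will be judged against the stage-matched, unmodified parent, assayed with and without aTc. A thriving clone may already have reduced permeability on aTc, and a within-clone ratio erases any deficit the arms share.

Taking P as 1/lysis half-time, we will estimate B = P(clone, +aTc)/P(parent, +aTc), followed by W = P(clone, −aTc)/P(clone, +aTc). Unless aTc affects the parent, B × W represents the normal permeability retained. All three will have confidence intervals. Should B be low, overlapping curves will mean that both arms are impaired, and we will not claim that normal protein levels are unnecessary.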